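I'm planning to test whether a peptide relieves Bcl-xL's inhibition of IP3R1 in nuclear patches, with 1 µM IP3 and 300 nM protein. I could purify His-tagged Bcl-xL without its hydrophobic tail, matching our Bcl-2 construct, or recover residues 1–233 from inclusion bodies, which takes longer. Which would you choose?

Reply: Your quicker route frees a protein from the membrane where its partner sits, and interactions helped by a shared surface can fade without it. An uncleavable mutant of the protease matriptase, for example, signals with a membrane-bound partner but not a soluble one, probably for that reason. Tailless Bcl-xL could likewise leave your peptide no inhibition to relieve.

Take the longer route. On the limited evidence available, purified Bcl-xL needs its anchor here, even though Bcl-2 manages without. Check intact mass, as the tail can be clipped during production. Then confirm that roughly 20 nM halves dye release from liposomes given 100 nM Bax and 20 nM cBid. A melting curve won't substitute, because the truncated protein is actually the more stable.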